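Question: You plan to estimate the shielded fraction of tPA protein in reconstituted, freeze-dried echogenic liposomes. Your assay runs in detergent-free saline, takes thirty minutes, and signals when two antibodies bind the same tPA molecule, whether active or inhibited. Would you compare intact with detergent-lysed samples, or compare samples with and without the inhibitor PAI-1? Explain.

Model answer: The lysis comparison presumes that hidden material gives no signal, and a partial block would inflate its baseline. With small chromogenic substrates this can happen, because enclosed tPA may cleave them and be counted as external. Laboratories' findings vary, so users of those substrates should check for activity that resists PAI-1 until detergent is added, which measures the enclosed enzyme.

That problem needs a small substrate and a readout of catalysis, and this assay has neither. Antibodies are large proteins, from which enclosed tPA is shielded. PAI-1 would reveal nothing, as inhibited tPA is detected too.

I would therefore lyse one portion with 0.5% Triton, leave another intact, and dilute and read each against matching standards. The shielded fraction is (lysed − intact)/lysed.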